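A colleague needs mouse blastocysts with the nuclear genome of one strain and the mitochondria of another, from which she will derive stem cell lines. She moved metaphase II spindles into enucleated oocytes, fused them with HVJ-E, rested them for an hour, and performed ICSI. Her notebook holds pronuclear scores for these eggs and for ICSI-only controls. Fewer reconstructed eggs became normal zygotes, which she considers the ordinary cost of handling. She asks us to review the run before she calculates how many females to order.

Do not base the order on this yield yet, because some of the loss may be avoidable. Aspiration and fusion can activate an oocyte even with HVJ-E, so during her rest hour some eggs may have entered anaphase without sperm.

She should try injecting the intact recipient first, away from its spindle. It then goes immediately into about 2.5 µM cytochalasin B for 5–10 minutes. Without pausing, she should remove its spindle, expose half the donor karyoplast to HVJ-E for 40–60 seconds, and press it against the membrane under the zona for 3–5 minutes. Thorough washing follows fusion, since leftover drug can block polar body extrusion. This can keep normal fertilization close to that of ICSI alone.

The support comes from one laboratory, and findings elsewhere are mixed. She should therefore run both orders beside ICSI-only controls in the same sessions, with about 80 age-matched oocytes per arm. The fertilization rate for her animal calculation is the number of zygotes with two pronuclei and a second polar body, divided by all oocytes reconstructed in the better order.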